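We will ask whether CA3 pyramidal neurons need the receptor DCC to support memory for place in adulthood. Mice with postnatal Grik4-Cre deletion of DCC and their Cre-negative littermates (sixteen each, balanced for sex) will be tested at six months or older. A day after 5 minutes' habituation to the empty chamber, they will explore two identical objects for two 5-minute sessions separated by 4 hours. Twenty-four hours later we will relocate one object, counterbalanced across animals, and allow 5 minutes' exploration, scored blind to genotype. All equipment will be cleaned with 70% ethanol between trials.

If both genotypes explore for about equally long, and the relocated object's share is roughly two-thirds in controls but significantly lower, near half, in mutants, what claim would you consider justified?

The result would justify the claim that adult mice need DCC in CA3 pyramidal neurons for normal 24-hour memory of object location.

A two-thirds share shows that controls remembered the original arrangement and noticed the change. A share near half is what chance predicts, and the significant difference between genotypes supplies the direct comparison that the claim requires. Similar total exploration argues against reduced movement, avoidance or lack of interest. Littermate controls, counterbalancing, cleaning and blind scoring deal with the main sources of bias, and sixteen animals per group is a reasonable sample for an effect of this size.

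I considered whether the mutants might simply see or recognise objects poorly. To explain the result, the deletion would have to impair perception enough to hide a relocation while leaving the time spent investigating objects unchanged. That is unlikely here. Grik4-Cre acts mainly in CA3, and postnatal deletion largely avoids DCC's early role in axon guidance. Any visual weakness from the background strain should be shared by the littermates, who perform the task. The objects are also identical, so the animals never have to tell them apart by shape or texture, and recognition of an object as familiar depends more on perirhinal cortex than on CA3. What distinguishes the two at test is position, making impaired spatial memory much the best explanation.

The wording should follow what was measured. A single test at 24 hours does not separate encoding, consolidation and retrieval, and deletion beginning in early postnatal life does not establish when during that period DCC is needed. A suitable statement would be: "Postnatal deletion of DCC from CA3 pyramidal neurons impairs long-term object-location memory in adult mice without reducing object exploration."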